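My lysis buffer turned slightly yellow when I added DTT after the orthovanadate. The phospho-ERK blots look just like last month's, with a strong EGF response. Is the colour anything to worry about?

No, a faint yellow tint is nothing to worry about when your blots look the same as before. The likely explanation is that DTT reacts with vanadate, forming coloured complexes and reducing some of the vanadium(V) to vanadium(IV). Vanadate also turns yellow when a drop in pH favours decavanadate, but the timing points to the DTT.

That reaction can weaken vanadate's inhibition of tyrosine phosphatases, which is relevant because ERK is phosphorylated on both a tyrosine and a threonine. Still, plenty of standard buffers contain both reagents, and your strong, unchanged EGF response suggests that you have enough protection. Keep your data and carry on using those lysates.

For the next batch, a few habits will keep things consistent:

- Add the inhibitors and DTT to cold buffer just before lysis, mixing between additions so the concentrated stocks never meet. About 1 mM each of orthovanadate and DTT is usual.
- Make only enough complete buffer for the day, and keep the lysates on ice until they go into sample buffer or the freezer.
- Use activated orthovanadate. Adjust a 100 to 200 mM stock to pH 10, boil until colourless, cool and readjust, repeating until it stays colourless at pH 10. Store aliquots at −20 °C.
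- Cover the serine/threonine phosphatases too, for example with 10 mM sodium fluoride and 10 to 20 mM beta-glycerophosphate, unless your cocktail already does.

If the lysates are only for westerns, you can simply leave DTT out of the lysis buffer, since your reducing sample buffer does that job later. Keep it if you also use them for enzyme assays that need reducing conditions.

I would only revisit this if the buffer became cloudy or the phospho-ERK signal started slipping relative to total ERK. In that case, check the buffer pH and thaw a fresh vanadate aliquot.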